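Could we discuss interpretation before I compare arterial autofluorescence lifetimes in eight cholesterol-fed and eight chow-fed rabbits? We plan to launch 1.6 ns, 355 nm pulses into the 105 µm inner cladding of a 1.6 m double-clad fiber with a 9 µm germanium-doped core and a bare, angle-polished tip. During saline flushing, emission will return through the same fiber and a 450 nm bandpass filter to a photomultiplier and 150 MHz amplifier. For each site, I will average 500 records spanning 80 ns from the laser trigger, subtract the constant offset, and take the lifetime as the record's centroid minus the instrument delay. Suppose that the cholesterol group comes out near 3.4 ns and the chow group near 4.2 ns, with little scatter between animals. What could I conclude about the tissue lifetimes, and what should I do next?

A shorter lifetime in cholesterol-fed arteries is plausible, since lipid-rich lesions alter the contributions of collagen and elastin. However, the centroid represents tissue only if all the recorded light comes from tissue.

Pulse width and amplifier bandwidth should not create the difference, because centroids add under linear convolution and the delay correction removes their contribution. The 80 ns window is ample, flushing largely removes blood, and the angled tip and filter suppress reflected excitation.

Before reaching the artery, though, the ultraviolet pulse crosses 1.6 m of fiber, overlapping the germanium-doped core despite being launched into the cladding. Glass defects and possibly the coating can luminesce within the passband. Averaging preserves this light, and offset subtraction removes only its flat component.

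With a group index near 1.5, the round trip takes 2 × 1.6 m × 1.5 ÷ 0.30 m/ns = 16 ns. Fast fiber emission could therefore arrive up to 16 ns before the tissue signal, pulling the centroid earlier, while any slow tail surviving subtraction would pull it later. The shift depends on tissue brightness, so a fixed delay cannot correct it.

For illustration, suppose both tissues have a 5 ns lifetime and the background centroid lies at −5 ns on the corrected axis. An 8% background share gives 0.92 × 5 − 0.08 × 5 = 4.2 ns, while 16% gives 0.84 × 5 − 0.16 × 5 = 3.4 ns. Lesions roughly half as bright could thus produce the entire result. Little scatter would not exclude this, because consistent dimming gives consistent bias.

The supposed values would establish a centroid difference, but neither the tissue lifetimes nor a difference between them. Some fiber background is likely, although its size is unknown and a real difference may survive.

The next step is to record a blank with the tip in saline, away from any surface, at unchanged coupling, pulse energy and gain. That whole waveform should be subtracted from each unnormalized record before recalculating centroids. As a check, the interval preceding tissue arrival should then be flat at zero.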